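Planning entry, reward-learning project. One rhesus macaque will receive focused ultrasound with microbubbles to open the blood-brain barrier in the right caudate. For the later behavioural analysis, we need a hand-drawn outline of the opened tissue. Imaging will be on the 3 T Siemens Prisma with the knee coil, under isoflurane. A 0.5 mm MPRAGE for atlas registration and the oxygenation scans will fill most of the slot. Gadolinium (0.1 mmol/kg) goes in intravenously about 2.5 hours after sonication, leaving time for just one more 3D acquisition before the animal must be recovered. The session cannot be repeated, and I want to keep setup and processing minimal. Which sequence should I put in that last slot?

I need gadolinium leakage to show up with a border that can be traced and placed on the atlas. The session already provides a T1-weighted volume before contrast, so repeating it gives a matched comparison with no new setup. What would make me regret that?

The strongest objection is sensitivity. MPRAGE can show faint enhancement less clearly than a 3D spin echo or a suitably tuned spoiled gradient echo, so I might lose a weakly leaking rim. What if the whole opening leaks as weakly as that rim? The skull can weaken and fragment the focus, so this is plausible, and I would then lose the outline itself. A small rise in caudate signal on MPRAGE merely moves it towards the brightness of adjacent white matter. Circulating gadolinium also brightens vessels, as it would on a spoiled gradient echo. A variable-flip-angle 3D spin echo suppresses moving blood, so remaining bright patches are easier to attribute to leakage. It needs no subtraction, and the first MPRAGE still provides the route to the atlas.

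Whether the difference is large enough to see is beyond this argument. SPACE has been found experimentally to reveal openings which MPRAGE barely shows, and that rests on sparse visual comparisons, with mixed results elsewhere.

Use T1-SPACE after gadolinium, at 0.5 mm isotropic with TR 700 ms and TE about 6.4 ms, because repeating MPRAGE risks an untraceable border. Check its performance locally with a trial of the protocol before the day, and inspect foci in three planes to exclude slow veins and choroid plexus.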